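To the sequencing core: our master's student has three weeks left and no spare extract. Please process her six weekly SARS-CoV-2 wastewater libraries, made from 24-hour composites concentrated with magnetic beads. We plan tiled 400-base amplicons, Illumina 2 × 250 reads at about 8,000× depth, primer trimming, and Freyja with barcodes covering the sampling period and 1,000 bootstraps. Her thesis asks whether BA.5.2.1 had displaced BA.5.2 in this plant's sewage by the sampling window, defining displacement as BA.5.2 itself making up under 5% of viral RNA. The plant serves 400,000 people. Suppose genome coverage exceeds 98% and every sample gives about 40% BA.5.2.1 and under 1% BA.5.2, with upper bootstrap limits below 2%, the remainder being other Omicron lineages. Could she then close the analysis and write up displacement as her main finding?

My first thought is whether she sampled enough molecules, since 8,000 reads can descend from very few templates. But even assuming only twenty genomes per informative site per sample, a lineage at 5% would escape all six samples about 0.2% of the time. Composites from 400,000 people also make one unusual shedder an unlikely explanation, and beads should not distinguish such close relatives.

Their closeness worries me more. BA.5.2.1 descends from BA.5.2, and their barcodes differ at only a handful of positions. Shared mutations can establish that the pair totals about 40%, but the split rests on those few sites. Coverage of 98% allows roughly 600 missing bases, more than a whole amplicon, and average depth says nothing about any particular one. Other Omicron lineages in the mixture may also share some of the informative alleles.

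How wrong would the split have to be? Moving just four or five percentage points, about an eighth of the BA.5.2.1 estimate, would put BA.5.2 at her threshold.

The other lineages make up about 60% of the sample, so roughly one in twelve of their genomes carrying a BA.5.2.1 marker would add five points at that site. Freyja can allow for sharing that is written into its barcodes, but with one barcode per lineage it cannot allow for a mutation carried by only some members. The reads would be accurate and plentiful, and could still support the wrong split in every bootstrap.

That arithmetic says what it would take, and nothing about whether such genomes were circulating. It took experiments, so far limited, to suggest that departures from the barcodes do shift abundance between neighbors, sometimes enough to hide a substantial parent lineage. The direction depends on what is circulating.

I would therefore have her hold the conclusion and refit the existing reads against individual haplotypes from the full mutation-annotated tree, using WEPP or an equivalent, before summing by lineage. No extract is needed. Because a decisive amplicon could be missing, she should also confirm that the separating sites were well covered, and pool the pair if the reads cannot tell their haplotypes apart. She can write up displacement if the split is resolved and BA.5.2 remains under 5% throughout.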